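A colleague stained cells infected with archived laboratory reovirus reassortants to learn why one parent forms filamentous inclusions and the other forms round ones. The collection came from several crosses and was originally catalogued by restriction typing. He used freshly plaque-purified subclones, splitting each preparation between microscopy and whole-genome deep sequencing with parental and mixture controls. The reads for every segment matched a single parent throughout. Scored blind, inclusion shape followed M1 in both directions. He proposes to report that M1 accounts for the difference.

Reassortants arise when two viruses enter one cell and their progeny package segments from each. Individual progeny are then isolated and typed, and a trait is mapped by finding the segment whose origin it follows. That reasoning can fail when isolation relies on limiting dilution and typing relies on digests. Several particles may have founded the stock, a second version of a segment may go unseen, and mutations away from the restriction sites are invisible.

Here, the preparations that went under the microscope were also sequenced. They were fresh subclones, and their reads matched one parent per segment, with controls showing what a mixture would look like. The old catalogue therefore carries none of the weight of the conclusion. He can use the genotypes as they stand and finish the ordinary analysis.

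First, he should tabulate the parental origin of all ten segments beside the inclusion score for each clone, including both parents. Images should be compared in the same cell line at the same time after infection.

Second, he should count each independently isolated reassortant once. Multiple cells, fields and sister subclones improve the measurement of that isolate, but they are not additional genetic observations.

Third, he should make a two-by-two table of origin against shape for every segment. If he wants a significance test, Fisher's exact test is suitable, with allowance for examining ten segments. He should note whether any other segment has the same inheritance pattern as M1, since the panel could not separate those two.

Finally, he should show representative images of the parents and reciprocal combinations, and identify the cross that produced each isolate.

Provided that M1 alone follows the trait, the proposed conclusion is sound for these strains in these cells. Another round of cloning or genotyping is unnecessary, and he can go ahead with the report.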